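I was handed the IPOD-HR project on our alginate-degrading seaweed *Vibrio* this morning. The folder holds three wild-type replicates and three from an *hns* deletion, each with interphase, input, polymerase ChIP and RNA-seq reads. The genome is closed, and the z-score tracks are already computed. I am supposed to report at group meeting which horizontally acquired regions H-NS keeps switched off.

Most people would start by calling high-occupancy domains and asking which ones shrink in the mutant. That assumes H-NS brings its DNA to the interphase. In *V. cholerae*, its AT-rich targets are often depleted there, and the positive domains lean toward GC-richer metabolic genes. I could produce a convincing list and miss much of what I want.

So I will call wild-type domains on the scores and again on their negatives, with separately computed thresholds. Each trough must be visible in IPOD over input before polymerase subtraction, or I might just be collecting overcorrected active genes. I also need low expression, consistent replicates and decent unique input coverage.

Before filtering on composition, I will test both classes for AT content and mobile elements by shuffling intervals of the same lengths. I expect the negative class to stand out, but that expectation rests mainly on ChIP overlap in another species.

The mutant is my check. Within wild-type boundaries, troughs caused by H-NS should rise. My main test will be increased polymerase and transcripts, domain by domain, because an average could hide the responders.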